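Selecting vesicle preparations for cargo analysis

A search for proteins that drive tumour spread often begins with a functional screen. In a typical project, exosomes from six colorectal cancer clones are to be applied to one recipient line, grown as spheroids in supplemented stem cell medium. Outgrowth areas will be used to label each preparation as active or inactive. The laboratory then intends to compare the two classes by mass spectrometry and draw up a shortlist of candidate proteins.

Include a rescue test in secretion-suppressed recipients before assigning any labels. The recipients' own exosomes and the medium's growth factors may conceal activity, and mislabelled preparations would distort the whole protein shortlist. Establish a well-tolerated GW4869 dose that demonstrably reduces release per cell. Test every preparation at equal protein against plain liposomes, in both inhibitor and matched vehicle, and score it by the outgrowth regained under inhibition. The shortlist then concerns cargo that may sustain migration when endogenous exosomes are scarce. Evidence for this strategy is limited, so confirm the labels in independent runs.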